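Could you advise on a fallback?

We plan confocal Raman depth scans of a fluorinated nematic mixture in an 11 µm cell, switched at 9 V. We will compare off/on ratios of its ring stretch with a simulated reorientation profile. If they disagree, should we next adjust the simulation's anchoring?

I'd wait, because your field also changes the medium you observe through. An indicator with two inputs can't tell you which one moved. In bacteria lacking efflux pumps, for instance, a stress response raises an iron-starvation gene and mimics a shortage.

Your second input is refractive index, which changes on switching and disturbs the focus. Lost light would exaggerate reorientation. In 5CB, this can account for most of a difference between depths. I suspect it in your mixture, though its size needs measuring.

The remedy in 5CB is normalising to its polarisation-insensitive 625 cm⁻¹ band. Find your own equivalent by rotating the polarisation on a uniformly aligned, untwisted sample and choosing a band that stays constant. Divide the ring stretch by it in every spectrum, then compare the corrected off/on profile with the simulation.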